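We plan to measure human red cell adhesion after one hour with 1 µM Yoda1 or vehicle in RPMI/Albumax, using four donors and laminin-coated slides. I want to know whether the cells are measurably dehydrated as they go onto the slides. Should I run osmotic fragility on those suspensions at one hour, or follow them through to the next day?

A lone early reading is risky when it's used to judge what cells can eventually do, since lateness then passes for inability. Frog oocytes expressing the channel polycystin-2, for instance, seem silent after three days but carry currents after a week.

Your cells should lag too. Although this dose dehydrates them within 30 minutes in saline with 2 mM calcium, it takes about 6 hours in your medium. To ask whether they ever dehydrate, you would need 6- and 24-hour samples and a saline positive control.

However, you're asking about their state at one hour, and water lost afterwards can't change that. Take the single reading. Draw aliquots as you load the slides, compare each donor's half-lysis tonicity with vehicle, and report the result as hydration at one hour in RPMI/Albumax.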